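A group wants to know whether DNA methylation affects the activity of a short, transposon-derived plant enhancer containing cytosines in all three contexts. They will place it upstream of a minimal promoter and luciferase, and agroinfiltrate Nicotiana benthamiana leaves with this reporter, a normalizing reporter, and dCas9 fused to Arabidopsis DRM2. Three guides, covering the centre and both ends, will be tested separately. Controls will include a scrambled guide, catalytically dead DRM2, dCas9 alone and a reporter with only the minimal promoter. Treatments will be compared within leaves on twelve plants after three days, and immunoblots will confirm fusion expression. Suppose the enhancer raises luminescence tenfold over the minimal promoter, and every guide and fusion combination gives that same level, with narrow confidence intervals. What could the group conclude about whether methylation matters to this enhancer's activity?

A tenfold rise over the minimal promoter leaves plenty of room to see repression, and narrow intervals from comparisons within leaves make it unlikely that noise hid a large change. Bound dCas9 could obstruct a transcription factor, but dCas9 alone and the dead fusion match the scrambled guide, so there is no sign of that. I accept that these treatments did not change the reporter's output.

Could methylation have been deposited without changing the total? Plants have proteins that read methylated DNA and silence it, and others, including SUVH1 and SUVH3, that promote nearby transcription. An enhancer with all three cytosine contexts might recruit both kinds. On a short element, the three guides could also produce much the same methylation patch, so they are not three independent tests. Still, landing precisely on the control level would require a close balance, which I consider possible but less likely than a simpler explanation.

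Nothing here shows that methylation differed between treatments. An immunoblot establishes that the fusion is made, without showing that it binds the enhancer or modifies it. DRM2 normally works with the RNA-directed methylation machinery, and the leaf's demethylases can remove what it adds. Agroinfiltration also delivers many fresh T-DNA copies, which may produce most of the luciferase before being methylated. Alternatively, the leaf may methylate this transposon-derived sequence in every treatment, leaving the fusion little to add. In either case, even a very sensitive enhancer would give identical readings with active and dead DRM2, whichever guide was used.

The informative next measurement is therefore bisulfite sequencing of the enhancer at day three, comparing active, dead and scrambled treatments in each context. It must exclude plasmid still inside Agrobacterium, which could swamp the plant's copies. A large gain on most molecules would make the unchanged output meaningful evidence of no net effect in this assay.

Until then, I would conclude only that supplying the targeted fusion did not alter reporter activity within three days. Whether methylation matters to this enhancer remains open.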